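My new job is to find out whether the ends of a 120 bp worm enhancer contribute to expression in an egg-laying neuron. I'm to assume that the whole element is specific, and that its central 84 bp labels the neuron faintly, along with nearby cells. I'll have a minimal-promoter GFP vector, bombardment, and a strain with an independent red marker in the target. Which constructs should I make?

Misidentifying the neuron among its neighbours isn't much of a risk with the red marker there. The real difficulty is that I can get rid of a sequence in two ways, by cutting or by swapping, and they leave different spacing and boundaries. Where activation and repression are interleaved, what survives a cut may also work differently from the original.

My faint, spreading core could be such a remnant. With truncations alone, I might report that the ends merely sharpen expression when the full element cannot function without their sequence.

So I need both tests. They can give opposite answers, with a core active by itself and wholly silent between altered ends. With no known mechanism, I can't tell beforehand whether mine will.

I'll make seven constructs: the intact 120 bp, deletions of the left, right and both 18 bp ends, and three equivalent substitutions that keep the length. I'll score target and other cells separately in several marker-positive lines each, and also try the core reversed. Where deletion and substitution conflict, I'll add a second filler sequence and intermediate native truncations, then state each end's requirement only for the contexts I tested.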